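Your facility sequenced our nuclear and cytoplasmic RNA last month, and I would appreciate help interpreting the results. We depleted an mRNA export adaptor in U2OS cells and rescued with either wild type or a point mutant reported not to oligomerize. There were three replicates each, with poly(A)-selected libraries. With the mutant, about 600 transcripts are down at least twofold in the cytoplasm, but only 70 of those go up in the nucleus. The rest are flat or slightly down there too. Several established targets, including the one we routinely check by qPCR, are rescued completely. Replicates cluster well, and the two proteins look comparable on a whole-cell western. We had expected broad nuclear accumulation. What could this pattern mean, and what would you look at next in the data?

My best bet is a selective export defect, with retained transcripts being degraded in the nucleus. Reduced transcription or faster cytoplasmic decay could also contribute, and your rescued targets may simply not need oligomerization.

I'd check these in order:

1. Compare both rescues with depletion alone, if sequenced. Shared changes suggest lost function, while mutant-only changes suggest interference.
2. Check fraction markers and cytoplasmic-to-nuclear ratios. Without spike-ins, normalization can hide broad nuclear accumulation.
3. Examine nuclear intronic reads for the other 530 transcripts. Unchanged levels favor decay over reduced transcription, although poly(A) selection makes this rough.
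4. Compare length, exon count and GC content with expression-matched rescued transcripts.

To test nuclear decay, deplete EXOSC3 and assay a few affected transcripts by random-primed RT-qPCR, looking for greater nuclear accumulation with the mutant.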